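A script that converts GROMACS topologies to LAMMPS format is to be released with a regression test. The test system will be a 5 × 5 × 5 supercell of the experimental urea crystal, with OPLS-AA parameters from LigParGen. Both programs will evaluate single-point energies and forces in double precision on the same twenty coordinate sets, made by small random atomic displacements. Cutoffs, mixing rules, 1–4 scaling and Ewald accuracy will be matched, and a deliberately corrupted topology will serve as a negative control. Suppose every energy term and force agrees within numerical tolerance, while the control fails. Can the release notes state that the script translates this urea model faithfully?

Agreement in every energy term and force across twenty configurations is strong evidence that the two programs are evaluating the same potential. Matching the cutoffs, mixing rules, 1–4 scaling and Ewald accuracy removes the usual ambiguities, and the corrupted topology shows that the comparison can fail. Urea's planarity might hide torsion or improper errors in the ideal crystal, where those forces can vanish by symmetry. Random displacements break that symmetry, however, and double-precision comparison of individual forces should expose a wrong coefficient or sign at any reasonably tight tolerance.

What could still be wrong is a part of the topology that never enters those calculations. Atomic masses are the clearest case, because neither potential energy nor force depends on them. The script could give nitrogen the mass of carbon, or shift the whole mass table by one type, and pass all twenty comparisons. This is a plausible conversion error, since GROMACS allows per-atom masses to override atom-type defaults, whereas LAMMPS usually takes them from a separate table indexed by numerical type. The resulting simulation could run normally with incorrect vibrational frequencies and dynamics. A negative control that fails on energies or forces says nothing about this gap.

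Constraints could escape a static comparison for a similar reason, but LigParGen normally supplies flexible bonds, with constraints chosen in the run settings. This urea model also has no virtual sites to translate. Masses are therefore the material omission, and checking them requires no trajectory.

Before making the claim, add an assertion that each atom's mass as loaded by LAMMPS equals its mass in the processed GROMACS topology, read independently of the converter's parser. If they match, the release notes can say that this urea model is translated faithfully. If they differ, fix the mass mapping and rerun the test before release.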